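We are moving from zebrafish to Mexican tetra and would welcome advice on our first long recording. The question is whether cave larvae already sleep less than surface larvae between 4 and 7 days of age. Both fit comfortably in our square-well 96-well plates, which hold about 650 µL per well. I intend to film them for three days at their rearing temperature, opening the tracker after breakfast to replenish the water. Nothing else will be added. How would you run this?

The morning replenishment is what catches my eye. By then, evaporation will have multiplied the salt concentration by 1/(1 − f), where f is the fraction of water lost. A 10% loss, for instance, means about 11% saltier medium. You then reverse that in seconds and disturb the animals. If cave and surface fish react differently, this could look like an evolved difference in sleep.

In young zebrafish, the answer is to seal the plate. They show no evident harm despite the oxygen concern, and reportedly behave more robustly for longer. That gain is unquantified, the role of salt is untested, and tolerance cannot be assumed for tetra.

1. Pilot the steps below with both populations, alongside siblings in refilled open plates. Watch health and activity through the final day, stopping if larvae show distress. Adopt sealing only if both populations do well.
2. Put one larva in each well, intermixing the populations, and add medium to about rim height.
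3. Dry the rims. Roll clear optical qPCR film from one side to the other and press firmly around every well.
4. Mark wells with bubbles for exclusion, as bubbles can mislead the tracker. Let the pilot tell you how many additional fish to load.
5. Hold the plate at rearing temperature, preferably in recirculating water. Tune movement thresholds on the sealed plate against both lit and dark video.
6. Monitor from outside the box, with no feeding, refilling or medium changes.
7. Afterward, examine the fish and remove from analysis any further wells with bubbles or leaks.
8. Count stillness lasting a minute or more as sleep, and plot sleep and activity for each day and night. If activity dwindles, investigate health, temperature and the seal.

Should either population tolerate film poorly, use open plates with daily water replacement for both.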